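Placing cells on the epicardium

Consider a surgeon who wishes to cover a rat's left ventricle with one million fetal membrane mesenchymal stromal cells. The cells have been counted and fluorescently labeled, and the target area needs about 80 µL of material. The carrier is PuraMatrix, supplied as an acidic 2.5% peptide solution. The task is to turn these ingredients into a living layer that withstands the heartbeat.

Leave the peptide unneutralized. Although raising it to pH 7 with NaOH seems kinder to cells, it produces compact aggregates and increases death within ten minutes. Dispersing the aggregates by sonication restores survival, but the milky product is almost entirely lost from the heart within an hour, even when it holds on a tilted slide. A cohesive coat probably has to finish assembling on the tissue.

The variable to control is final peptide concentration, which should be 0.8–1.0%. Thinner gels hold poorly, and 1.2% or more harms cells. For 0.9%, the required stock volume is 80 × 0.9 ÷ 2.5, or about 29 µL. Sonicate the stock to thin it, then make this portion up to 40 µL with concentrated sucrose, reaching about 10% sucrose. Suspend the cells in 40 µL of Hanks' balanced salt solution. With the heart exposed, combine gently and spread drop by drop.

The resulting pH of 4–5 is tolerated for an hour, while longer holds need testing. Compare dead-cell staining with saline at 10 and 60 minutes, and look for labeled cells on the heart an hour after closing the chest.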